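Read a cerebellar tracing experiment hastily and you may report connections that don't exist. The injection looks neatly contained, yet some tracer has reached a neighboring group of neurons, probably along a fiber bundle, and they light up their own targets. A marker reports everywhere it has got to, by whatever route.

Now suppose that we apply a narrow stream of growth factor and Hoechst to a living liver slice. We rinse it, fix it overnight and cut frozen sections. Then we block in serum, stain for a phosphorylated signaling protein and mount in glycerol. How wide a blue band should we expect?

Once again, we're trusting a tidy application to give a tidy label. Our stream is the injection, and the flanking liver cells are those neighboring neurons. If dye reaches them later, the band will be too wide, and we'll think that many exposed cells ignored the growth factor.

The route differs, so better aim won't help. In tumor slices, Hoechst can stay confined until the cut sections are wetted, then spread to all nuclei, probably from residual dye. For liver that's a suspicion, which you can test by imaging a spare section before and after wetting. Meanwhile, photograph each section dry, without mountant or coverslip. Measure the band there, then stain, and line up the images using edges and vessel openings.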